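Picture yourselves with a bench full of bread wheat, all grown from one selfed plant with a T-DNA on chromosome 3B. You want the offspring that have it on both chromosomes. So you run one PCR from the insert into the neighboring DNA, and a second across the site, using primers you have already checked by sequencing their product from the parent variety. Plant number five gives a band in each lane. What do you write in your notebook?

Write "provisional," and sequence plant five's own flanking band. Why, when you've checked those primers? Because you checked them with their favorite template present. A homozygote has no short 3B template left, so they may copy 3A or 3D instead, at the same size. If the distinguishing bases say A or D, you probably have a homozygote, and you need better primers to confirm it. If they say B, that supports a hemizygote. And if a dozen or more carriers all say B, with no homozygote anywhere? Then suspect that the insertion itself is abnormal.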